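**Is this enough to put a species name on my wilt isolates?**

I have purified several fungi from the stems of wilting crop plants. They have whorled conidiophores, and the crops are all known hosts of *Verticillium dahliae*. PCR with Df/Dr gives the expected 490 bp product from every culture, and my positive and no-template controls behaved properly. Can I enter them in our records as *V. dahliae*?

**Best answer:** Enter them as presumptive for now. *Gibellulopsis nigrescens* looks similar, shares hosts and can give that same product, and your controls do not test specificity. *V. isaacii* and *V. longisporum* A1/D1 can amplify too. Sequence ITS from every isolate using ITS1/ITS4, then build a bootstrapped tree with authenticated references for all ten *Verticillium* species and *G. nigrescens*. Accept those that group with *V. dahliae* and lack the 310 bp A1f/A1r band while its positive control works. That last test excludes *V. longisporum*, which can carry matching ITS.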